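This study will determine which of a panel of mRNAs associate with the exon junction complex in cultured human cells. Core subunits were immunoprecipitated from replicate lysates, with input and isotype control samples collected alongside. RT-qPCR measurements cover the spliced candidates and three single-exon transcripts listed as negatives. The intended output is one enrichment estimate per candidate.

The listed negatives are single-exon RNAs, a class that eIF4A3 and Casc3 bind weakly. A reference sitting k-fold above true background would shrink every estimate about k-fold.

We will therefore define enrichment as specific IP percent input divided by isotype control percent input for the same amplicon. Single-exon transcripts will be analyzed as a comparison group.

Because published findings are mixed, the bias could be negligible for some references. Each will qualify as negative only if it is recovered near control levels and is unaffected by depleting the immunoprecipitated subunit.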